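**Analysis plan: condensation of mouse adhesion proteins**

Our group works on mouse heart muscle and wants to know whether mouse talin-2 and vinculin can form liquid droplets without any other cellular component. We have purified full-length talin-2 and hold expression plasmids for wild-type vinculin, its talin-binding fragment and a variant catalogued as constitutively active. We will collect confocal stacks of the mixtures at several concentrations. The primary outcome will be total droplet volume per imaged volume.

**1. Build the appropriate vinculin.** Our mixtures contain nothing else to open talin, so vinculin must have both of its head–tail contacts disrupted. In the human protein, this is achieved by N773A/E775A together with K944Q/R945Q/K1061Q. We will align the mouse and human proteins, confirm the equivalent positions and introduce all five changes into full-length vinculin with a C-terminal SNAP–His tag.

We will also sequence the catalogued variant. If it carries only N773A/E775A, one contact remains, and an empty field would not show that the mouse proteins cannot condense. The D1 fragment is no alternative, probably because it cannot link talin dimers.

**2. Prepare the samples.** We will confirm that our talin-2 includes its dimerisation domain. Premixed stocks will be diluted into 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Final salt, including carryover, will be matched throughout.

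**3. Measure the outcome.** We will start with equimolar concentrations from 1 to 6 µM, image after one hour at room temperature, and sum droplet volumes using one segmentation rule.

**4. Check liquid behaviour.** We will look for spherical shape, fusion and recovery after photobleaching. Samples will be compared at equal ages because recovery slows with maturation.

**5. Run controls.** Wild-type vinculin and the double mutant should give essentially no droplets. Adding the equivalent of A50I to the fivefold mutant should abolish them, and removing talin's dimerisation domain should strongly suppress them.

**6. Interpret within limits.** The design rests on human vinculin in low-salt, crowded buffer, so its transfer to mouse needs checking. We will include the human fivefold mutant as a reference. If nothing forms, we will verify the construct before increasing crowder. Our conclusions will apply to opened vinculin in vitro.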